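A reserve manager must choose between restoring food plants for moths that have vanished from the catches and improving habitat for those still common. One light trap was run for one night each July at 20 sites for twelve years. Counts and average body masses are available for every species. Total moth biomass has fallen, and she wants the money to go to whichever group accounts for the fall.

Her choice depends on how much biomass would appear to vanish with no change at all, so start with how a catch forms.

If moths arrive independently, a species with expected catch m is missed with probability exp(−m). Across two catches from an unchanged community, it appears lost with probability (1 − exp(−m)) × exp(−m), which can reach one quarter. Raw losses therefore overstate the case for food plants.

Reshuffling two pooled years cannot supply the baseline. Keeping each year's total builds the decline into it, so a uniform fall leaves no excess. We need two samples with no time between them. Randomly dividing one catch provides them, each with an expected count of about m/2. The procedure follows from this.

1. For each catch of N moths, draw k from Poisson(N/2) until 0 < k < N. Choose k moths without replacement for A, leaving B.
2. Partition A against B and the reverse. Loss is minus the biomass of species only in the first, gain is the biomass of those only in the second, and the remaining change belongs to shared species. Call this lag zero.
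3. Since detection depends on m, compare years at that same reduced size, A with A and B with B. Use several starting years and lags with at least two year pairs.
4. Regress each component on lag, including zero, with site, starting year and comparison year as random effects.
5. Since pairs share catches, fit 1,000 random subsets in which no catch recurs. Report the median and the 2.5th and 97.5th percentiles per half-catch.
6. Refit without lag zero to see whether it alone drives the trend.

Deepening losses unmatched by gains point toward the vanishing moths, while a falling shared component points toward the persisting ones. Halving cannot capture weather effects on flight, and evidence that it mimics real replicates is thin, so try paired traps before committing the budget.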